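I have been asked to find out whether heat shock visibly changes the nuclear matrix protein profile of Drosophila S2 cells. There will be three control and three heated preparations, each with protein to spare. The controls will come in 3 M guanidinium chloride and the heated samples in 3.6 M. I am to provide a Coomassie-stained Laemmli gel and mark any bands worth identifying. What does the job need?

I can leave out the six precipitations I would ordinarily budget for. Guanidinium does precipitate dodecyl sulfate, so I will see an aggregate in the wells, but abundant fly matrix extracts still deliver enough protein to compare patterns.

My salt difference follows my treatment, and uneven salt can distort lanes. I will bring the heated samples to 3 M with V(C/3 − 1) of water, where V is their volume and C their molarity. That means 20 μl per 100 μl, which I must allow for when matching protein loads.

Each 100 μl of adjusted sample then gets 25 μl of 5× Laemmli buffer before boiling and loading. I will run at 80 V until the aggregate has formed and the dye is in the stacking gel. With the power off, I will flush the wells and renew the buffer in the gel compartment, then finish the run.

How much protein leaves with the aggregate is unsettled, so reporting amounts would require a recovery check. I only need candidate bands, so I will load directly.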